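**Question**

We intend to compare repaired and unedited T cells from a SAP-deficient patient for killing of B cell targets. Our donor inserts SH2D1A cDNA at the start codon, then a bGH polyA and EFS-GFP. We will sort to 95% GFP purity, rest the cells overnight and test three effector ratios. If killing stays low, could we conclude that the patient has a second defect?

**Best answer**

Your argument depends on a label certifying something that it doesn't measure. If an item can earn the label while lacking the active ingredient, you will credit it with a capacity it never had. This arises with particles made to suppress influenza: a batch can have a normal count and little potency, probably because the count includes particles that have lost the suppressing RNA.

Your 95% is that kind of count. It shows that cells carry the donor, while SAP depends on a different promoter. You could end up hunting a second mutation in cells whose first defect was never corrected.

So no, not yet. At SH2D1A, this design can give essentially no SAP even when about half the unsorted cells are green. The polyA doesn't prevent it. EFS may dampen the native promoter, though the evidence is slight. Stain the sorted cells for SAP beside healthy and unedited controls. If it is missing despite correct junctions, switch to cDNA without a stop codon, joined by P2A to GFP, with no internal promoter. That restores normal expression and makes GFP informative. Consider a second defect only if killing remains poor once SAP matches healthy levels.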